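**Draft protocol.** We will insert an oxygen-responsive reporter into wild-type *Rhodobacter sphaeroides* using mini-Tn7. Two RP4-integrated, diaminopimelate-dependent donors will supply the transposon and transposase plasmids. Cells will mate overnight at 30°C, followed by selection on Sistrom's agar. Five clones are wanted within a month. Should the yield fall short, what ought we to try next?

**Comments.** The draft treats a full set of components as sufficient. When a method works poorly in a particular host, however, repeating it unchanged may only repeat the failure. This triparental mating can give no colonies in wild-type *R. sphaeroides*, so reruns could consume your month. A seemingly redundant helper recovers integrants, by an unknown mechanism, and supplying transposase in advance helps substantially. I would adopt both now.

1. Add a diaminopimelate-dependent pEVS104 helper, using 400 µL per 1 mL of recipient, both at OD600 3. Run several matings and plate everything.
2. Meanwhile, introduce a pBBR1 plasmid constitutively expressing tnsABCD into the recipient.
3. If clones remain scarce, grow that strain under plasmid selection and mate in the transposon.
4. Confirm junctions by PCR, grow unselected for 24 hours, and patch twenty colonies. Expect about a third to be plasmid-free.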